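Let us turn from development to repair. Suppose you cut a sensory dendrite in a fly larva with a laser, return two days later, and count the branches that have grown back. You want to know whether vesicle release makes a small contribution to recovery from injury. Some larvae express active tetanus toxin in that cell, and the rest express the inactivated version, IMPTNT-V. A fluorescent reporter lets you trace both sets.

Before you subtract one from the other, ask where zero is. That "inactive" protein may still work a little, and it can change branching slightly. Any change common to both groups vanishes when you subtract, which could conceal the small contribution you are after. So injure a third, matched set of larvae expressing only the reporter. Compare each toxin line with those animals, and then with each other, putting confidence intervals on all three differences. The evidence for this concern is slim, so let those larvae tell you whether it applies here.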